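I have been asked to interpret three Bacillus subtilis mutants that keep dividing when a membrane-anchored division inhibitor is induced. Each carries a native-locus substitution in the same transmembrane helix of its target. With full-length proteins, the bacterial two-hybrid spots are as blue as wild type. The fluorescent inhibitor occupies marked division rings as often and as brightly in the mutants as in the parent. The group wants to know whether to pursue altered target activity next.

My first question is whether the inhibitor still reaches its target. Blue spots can mislead when a helix substitution abolishes recruitment in the native cell while the full-length pair still gives colour in the reporter host. If colour were my only evidence, I would need images and a binding test with just the localizing segment.

Here, however, the inhibitor arrives at the rings normally, in cells whose only target is the mutant version. Recruitment is intact, and the ordinary reading of the plates stands. I have no reason to build truncations.

I will go ahead with the activity question. I will grow the parent and mutants without inhibitor in the same medium, sample them in exponential phase, stain their membranes and compare cell lengths across independent cultures. Shorter mutants would support hyperactivation. Normal lengths would make tolerance of the recruited inhibitor the better working idea, although they would not prove it. I will tell the group to proceed, and to hold the word "hyperactive" until we have those measurements.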